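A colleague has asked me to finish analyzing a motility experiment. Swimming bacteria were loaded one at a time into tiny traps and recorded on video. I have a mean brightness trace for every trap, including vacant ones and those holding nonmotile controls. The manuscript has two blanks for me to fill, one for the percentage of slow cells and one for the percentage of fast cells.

I should count a cell as slow only if it stays slow through nearly all of its trace. Tight confinement can send a capable swimmer in and out of prolonged quiet spells. One score per cell would hide this and inflate the first blank, however repeatable the histogram looked.

My working quantity will be the brightness standard deviation in a moving window of about 5 seconds, relative to a vacant trap's. I'll plot it cell by cell, then pool it with cells weighted equally. Given two modes, the intersection of two fitted, weighted Gaussians sets my boundary. Otherwise I'll present the continuous distribution.

The first blank gets the percentage of all cells that spend over 90% of their windows under the boundary, a provisional cutoff that I need to vary. I'll reword the second as "capable of fast swimming." Average time spent slow deserves its own sentence, as does the number of slow cells that match the nonmotile controls.

I can't say beforehand how much this changes the answer, so I'll compare it with the whole-trace estimate. I must also state how long we watched.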